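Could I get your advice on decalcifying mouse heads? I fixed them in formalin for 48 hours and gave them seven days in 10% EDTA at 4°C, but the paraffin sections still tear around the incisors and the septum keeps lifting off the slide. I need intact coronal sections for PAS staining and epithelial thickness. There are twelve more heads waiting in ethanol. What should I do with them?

Put them back into EDTA for longer. Seven days at 4°C is usually too short for an adult head, and residual mineral would explain both the tearing and much of the lifting.

Rehydrate the twelve heads and rinse well in water. Remove the skin, lower jaw and back of the skull, and trim the protruding incisors. Use 10% EDTA at pH 7.2 to 7.4, about 50 ml per head, rocking at room temperature and changing it every two or three days. Allow two to three weeks, or another 10 to 14 days if they have already had the first week.

Check the endpoint by X-ray if possible, or confirm that a razor passes through a spare head's incisor roots without grittiness. Cut 3 mm coronal slabs at consistent palatal landmarks, wash for several hours and process on a long cycle with vacuum. Take one head through first.

Cut at 4 to 5 µm from chilled blocks onto charged slides, drain well, dry overnight at 37°C and bake for an hour at 60°C. If the septum still lifts, try gelatin-coated slides.

If time is tight, 10% formic acid takes a few days and is compatible with PAS, but treat all groups alike. Existing blocks can often be rescued with 15 to 30 minutes of surface decalcification.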